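Voltage-sensitive dyes are meant to show when each patch of heart muscle fires. Over a mouse's thin right ventricle, however, the signal can have a second, slower rise, probably light from the septum underneath. Assigning all of that light to the outer wall makes the wall appear to fire late.

A phage uptake assay is meant to count the bacterial viruses that have entered mammalian cells. The cells are washed and broken open, but any phage still clinging outside is counted with the contents, and so the estimate of entry comes out too high.

Both methods merge a compartment with its neighbour, and then report the sum under one name.

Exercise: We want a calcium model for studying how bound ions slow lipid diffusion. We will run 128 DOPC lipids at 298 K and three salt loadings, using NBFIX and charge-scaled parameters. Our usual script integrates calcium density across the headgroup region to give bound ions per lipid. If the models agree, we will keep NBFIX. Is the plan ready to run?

Solution: The script defines binding by a region, and anything sharing that region will enter the total. Ions touching lipid oxygens correspond to the outer heart wall or the internal phage. Fully hydrated ions among the headgroups correspond to the septum or the surface phage. They inflate the count, so we could accept NBFIX and then attribute its effect on diffusion to many ions that aren't attached.

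The analysis needs changing. On phosphatidylcholine, NBFIX can give much the same profile as charge scaling with far fewer direct contacts. Unlike surface phage, the extra ions need no stripping, because coordinates distinguish them. Count each calcium once if it lies within 0.325 nm of any phosphate or carbonyl oxygen, after confirming that this cutoff matches the first minimum of each model's calcium–oxygen radial distribution function. Average over frames and divide by 128. Then compare the models by plotting this against bulk concentration, calculated as 55.5 M times the ion-to-water ratio farthest from the bilayer.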